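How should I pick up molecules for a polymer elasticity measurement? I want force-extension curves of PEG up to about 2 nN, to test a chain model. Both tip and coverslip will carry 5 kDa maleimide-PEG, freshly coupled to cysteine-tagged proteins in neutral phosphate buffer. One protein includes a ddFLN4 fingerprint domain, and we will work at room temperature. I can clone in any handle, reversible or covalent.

**Best answer:** Your choice of handle also decides whether the rest of the chain gets pulled once or many times. That matters whenever a connection becomes tougher by being loaded. A joint that lets go gives its neighbours the chance to toughen, whereas one that never lets go forces them to fail as they are.

In your chain, the neighbours are the maleimide-thiol adducts. They start with a closed succinimide ring and are relatively weak, and tension encourages the ring to hydrolyze to a stronger, open form. This is probably why a strong reversible pair can reach higher forces than covalent pickup: the anchors, particularly on the tip, survive to be stretched again. With a covalent handle, expect your curves to end earlier, costing you the high-force region that you want to fit.

I would use Fgβ/SdrG, which can reach roughly 2 nN on these anchors. Keep curves with a single ddFLN4 fingerprint, and collect plenty, since only some will get that far.

If you later need covalent pickup, measure its reach in a pilot, as there is no general figure for the loss. You could replace maleimide or hydrolyze the adducts in mildly alkaline buffer, but do so at both ends, because one untreated anchor can limit the whole chain. Neither fix is assured, so check the detachment forces and fingerprint before relying on it.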